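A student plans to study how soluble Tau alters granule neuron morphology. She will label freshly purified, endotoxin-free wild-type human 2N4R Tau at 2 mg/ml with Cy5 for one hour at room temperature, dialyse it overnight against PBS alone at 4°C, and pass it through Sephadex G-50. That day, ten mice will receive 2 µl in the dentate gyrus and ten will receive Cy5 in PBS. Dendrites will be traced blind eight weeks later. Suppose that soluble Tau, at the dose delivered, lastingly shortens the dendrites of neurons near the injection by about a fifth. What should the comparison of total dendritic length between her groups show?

Tau is a highly charged, intrinsically disordered protein, and the full-length wild-type form is very soluble. At 2 mg/ml, roughly 45 µM, it generally needs an inducer such as heparin, preformed seeds or prolonged vigorous agitation to form fibrils. Cy5 attaches covalently, and dialysis followed by G-50 removes unreacted dye, leaving labelled protein in PBS.

Dialysis without a reducing agent might seem to threaten that preparation, because 2N4R Tau has two cysteines that can oxidise. Some internal disulfides or linked dimers may form, but these remain soluble. To change the answer, much of the protein would have to aggregate or be lost, and an hour at room temperature followed by one cold night is very unlikely to do that to fresh, unseeded Tau. The mice will therefore receive soluble Tau, up to about 4 µg per injection.

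Both groups share the needle injury, injection volume and dye exposure, and blind tracing protects against biased measurement. Because the supposed shortening is lasting, it will still be present at eight weeks even if the injected protein has been cleared.

**Granule neurons near the injection should have about 20% less total dendritic length in the Tau group than in the Cy5 controls.** For example, a control mean of 1,500 µm would correspond to about 1,200 µm with Tau. With neurons averaged within each animal, ten mice per group should reveal this difference, given ordinary variation between mice.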